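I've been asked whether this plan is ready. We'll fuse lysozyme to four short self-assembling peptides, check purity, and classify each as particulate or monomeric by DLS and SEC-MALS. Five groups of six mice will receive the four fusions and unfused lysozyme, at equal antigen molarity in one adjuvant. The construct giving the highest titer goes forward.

Added peptide mass could skew dosing, but we're matching moles. What catches my eye is the two-way classification, since rigid categories can exclude real positives that look wrong. Water testers lose real Legionella that way when atypical isolates fail the standard confirmation tests. Here the casualty would be a fusion that looks monomeric yet immunizes far better than unfused antigen, which can happen.

For that loss to occur, though, the label must decide what gets tested or chosen. I count four fusions and a control going into five groups, with the winner picked by titer. A potent apparent monomer would be injected and recognized like any other. Sizing only describes the material, so I'll approve the plan and run it as written.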